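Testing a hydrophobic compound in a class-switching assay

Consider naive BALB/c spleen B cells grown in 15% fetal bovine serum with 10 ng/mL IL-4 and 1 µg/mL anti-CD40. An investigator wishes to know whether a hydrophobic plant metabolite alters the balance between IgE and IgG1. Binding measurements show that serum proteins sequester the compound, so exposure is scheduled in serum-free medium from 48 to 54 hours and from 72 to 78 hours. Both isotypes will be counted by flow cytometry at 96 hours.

The exposure medium needs a glucocorticoid. Although known as immunosuppressants, these hormones promote IgE switching in stimulated mouse B cells, and serum ordinarily provides them. This schedule therefore lowers IgE even without the compound. Because IgG1 scarcely moves, the procedure itself shifts the balance under study.

Begin with 100 ng/mL corticosterone (about 290 nM) or dexamethasone (about 255 nM) in both windows. Include 2-mercaptoethanol, 5 ng/mL IL-4 and 0.5 µg/mL anti-CD40, and wash the cells back into serum medium afterward. Pure steroid adds no protein, whereas B-27, which also restores IgE, contains albumin. Defined lipids, progesterone and triiodothyronine should not be relied on as substitutes.

Next, calibrate the dose, since the starting value is not optimized. From each mouse, prepare cultures with continuous serum (C), unsupplemented windows (U), and windows supplemented at several doses (S). Equalize washing and solvent.

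At harvest, treat with 0.1% trypsin for one minute so that IgE captured on receptors is not counted. Stop with cold serum, fix, and stain both isotypes inside the cells. From the IgE-positive percentages, compute:

Recovery = (S − U) / (C − U)

Select a dose giving approximately one. Higher values indicate overshoot. Dexamethasone may additionally nudge IgG1 upward and encourage plasmablast-like gene expression.

Then verify the explanation. Nontoxic mifepristone pulses in complete medium should reduce IgE and spare IgG1, while dexamethasone should selectively elevate epsilon germline transcripts.

Finally, test the metabolite against vehicle with equal steroid in both. A parallel pair without steroid helps reveal whether the compound works by blocking the hormone's contribution.

This guidance rests on mouse cultures in 15% serum and should not be extended to human cells or baseline IgE in living mice. Effects of serum lot and charcoal stripping are plausible but untested, so repeat the calibration when the serum changes.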